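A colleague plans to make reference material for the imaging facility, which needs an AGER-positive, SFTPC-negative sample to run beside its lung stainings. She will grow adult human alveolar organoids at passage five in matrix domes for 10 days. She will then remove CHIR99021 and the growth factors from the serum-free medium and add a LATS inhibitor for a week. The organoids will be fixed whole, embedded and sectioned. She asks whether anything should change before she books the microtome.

A LATS inhibitor induces AGER in adult human alveolar organoids whether or not the Wnt activator and growth factors are removed, so the choice of medium depends on what the sample is for.

Her recipe becomes a problem when someone needs live single cells. It leaves organoids small, compact and vacuolated, and they can be very hard to break apart without damage. For that kind of work, I would add the inhibitor to complete expansion medium, where growth continues, and count the live AGER-positive cells recovered, since digestion can be slow in either medium.

Her organoids, however, will be fixed whole. No cell has to survive digestion, and small organoids can still be sectioned. She also needs SFTPC to be absent. Withdrawal plus inhibitor gives strong alveolar type 1 markers and eliminates SFTPC staining, whereas complete medium would leave SFTPC-positive cells among the AGER-positive ones and spoil the reference.

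The work should run as she describes it. She should expand the organoids for 10 days, setting up enough domes to fill a block and allowing for poor growth after the switch. She should then change to medium containing the inhibitor but lacking CHIR99021 and the growth factors, and feed every 2–4 days through the week. At the end, she should fix the organoids intact, embed them and cut sections.

Before handing over the slides, she should stain a section for both AGER and SFTPC. An untreated expansion dome processed alongside makes a useful positive control for the SFTPC antibody, showing that a blank channel in the reference is a true negative. Vacuoles are expected with this recipe and are no reason to discard the block.

I would approve the plan with its medium unchanged and tell her to book the microtome.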